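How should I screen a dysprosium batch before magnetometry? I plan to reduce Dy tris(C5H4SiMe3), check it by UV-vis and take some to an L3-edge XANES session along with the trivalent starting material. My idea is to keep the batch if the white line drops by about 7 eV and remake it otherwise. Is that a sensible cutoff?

That cutoff would reject good material. Here the electron enters 5d, and the white line drops by 1 eV at most. Measure product, starting material and a 1:1 mixture cold, under vacuum, in an unfocused beam, then take identically smoothed second derivatives. Dy(III) has an extra minimum 2–3 eV below the white line that disappears on reduction. Some Dy(III) could escape notice, so also compare UV-vis before and after scanning, then check that air nudges the white line upward. If the minimum is gone and both checks agree, send the batch for magnetometry as mainly Dy(II).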